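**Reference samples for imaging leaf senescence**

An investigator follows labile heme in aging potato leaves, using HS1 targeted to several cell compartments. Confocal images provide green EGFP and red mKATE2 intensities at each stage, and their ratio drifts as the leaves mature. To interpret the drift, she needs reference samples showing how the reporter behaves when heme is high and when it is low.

Such references are best made through the leaf's own biosynthetic pathway. External hemin, supplied without surfactant, appears to penetrate leaf tissue poorly. A supposed high reference may therefore read the same as untreated tissue, even in the cytosol.

Prepare both references from leaves of a single age. For high heme, supply 5-aminolevulinic acid (0, 0.5, 1 and 2 mM in 20 mM Tris, pH 7.4) for about 24 hours without light. For low heme, block production of that precursor with gabaculine (0, 125, 250 and 500 µM, or more if required) for 24 hours.

Sum each channel within a region, divide green by red, and normalize to the corresponding mock. Precursor feeding should depress the ratio in the cytosol, plastids and mitochondria, and inhibition should elevate it. Nuclei change too little to serve as references. Baseline ratios should also be independent of sensor abundance.

These references are relative and yield no concentrations. Because the evidence comes from other species and is inconsistent across laboratories, confirm both responses in potato, with a hemin treatment alongside.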